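Two antibodies, one to keep cells and one to reject them, suffice to pull glial progenitors out of spinal cord. Apply them to the dorsal forebrain of a rat embryo and most of the catch is neurons, which happen to wear the same surface profile. The instrument still declares the sample pure.

Food microbiologists face something similar. A PCR pattern taken to mean one Listeria serotype also appears in strains of others, so that serotype is overcounted until genome comparison or serology corrects it. The mechanisms differ, but both tests have met candidates that they were never designed to distinguish.

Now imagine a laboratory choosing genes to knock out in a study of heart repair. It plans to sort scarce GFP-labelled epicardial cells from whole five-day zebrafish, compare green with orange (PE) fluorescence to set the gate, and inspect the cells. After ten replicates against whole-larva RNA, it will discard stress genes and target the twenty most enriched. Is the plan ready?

Every identity check here asks whether a cell glows, so anything that fools one may fool them all. The glow is this laboratory's antibody pair or band pattern, and digestive cells are its probable interlopers. They differ from the forebrain neurons in that a small minority is enough, because they devote so much RNA to a few products. Months could go into knocking out digestive enzymes to study the heart.

The plan needs amending. Transcripts exclusive to the pancreas can outrank real markers and stress genes even after such gating and inspection, and replication won't help. Run a pilot with qPCR for trypsin, elastase and chymotrypsinogen. If they are enriched, removing the digestive organs or requiring a second label should reduce them. Then search as deep as the known epicardial markers, even past the hundredth gene, and confirm each candidate's location by in situ hybridization before making a mutant.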